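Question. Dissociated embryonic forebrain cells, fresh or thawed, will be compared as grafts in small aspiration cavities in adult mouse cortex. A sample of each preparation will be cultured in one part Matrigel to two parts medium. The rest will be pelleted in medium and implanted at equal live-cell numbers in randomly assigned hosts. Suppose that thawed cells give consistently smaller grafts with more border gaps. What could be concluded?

Model answer. Poor fill in a protocol containing concentrated scaffold suggests a helpful ingredient used beyond its optimum. Cortical grafts carried in 1:2 Matrigel can be more variable and gapped than those in 1:4, although experience varies among groups and users of such carriers should compare dilutions.

That explanation requires the gel to be in the cavity. Here it goes only into the culture dish, and the animals receive cells in plain medium, so there is no excess matrix to impair either group's grafts.

The ordinary reading therefore stands. With live-cell numbers matched and hosts randomised, freezing and thawing reduces the cells' ability to fill a cavity when delivered this way. No Matrigel titration is needed to say so.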